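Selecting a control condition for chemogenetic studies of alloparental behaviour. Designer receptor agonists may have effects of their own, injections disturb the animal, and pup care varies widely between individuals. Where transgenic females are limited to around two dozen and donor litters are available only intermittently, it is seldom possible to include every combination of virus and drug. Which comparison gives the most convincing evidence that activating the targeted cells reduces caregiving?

The most convincing single comparison is between females expressing hM3Dq and females expressing only the fluorophore, with both given the same agonist. This matches surgery, injection stress and off-target drug effects, leaving receptor activation as the main difference.

With two dozen females, I would use twelve per group, balanced by cage and age. Give CNO at 1 mg/kg intraperitoneally 30 minutes before testing, or deschloroclozapine at 0.1 mg/kg about 15 minutes before, after three days of habituation to saline injections without pups. Test both groups with each donor litter, using pups aged one to four days, so that intermittent litters become balanced blocks. Choose one primary measure, score it blind, and record locomotion to exclude general suppression.

If pups allow, test every female with both agonist and vehicle, at least 48 hours apart. The virus by drug interaction then accounts for individual variation without extra animals. Counterbalance the order in experienced females with stable caregiving. For naive virgins, give agonist at the first exposure, because even one baseline or vehicle session may establish care that activation cannot override. I would run agonist, vehicle, agonist in both groups and test the group by session interaction, since a deficit may emerge only as controls improve. Whether order matters for your cells and with chemogenetics is uncertain, so pilot both orders if you can spare animals.

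If transgenic numbers fall short, Cre-negative littermates given the same Cre-dependent virus and agonist make good controls, although genotype is no longer matched. Agonist versus vehicle in hM3Dq females alone is the weakest option, since it cannot exclude the drug's own effects.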